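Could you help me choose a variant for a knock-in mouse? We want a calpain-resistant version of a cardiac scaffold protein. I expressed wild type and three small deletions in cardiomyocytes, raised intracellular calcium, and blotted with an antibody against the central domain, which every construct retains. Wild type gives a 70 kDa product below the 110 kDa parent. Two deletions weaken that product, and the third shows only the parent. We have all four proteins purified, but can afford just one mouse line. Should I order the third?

Fragments that carry an antibody's complete epitope can still blot far more weakly, or strongly, than their parent. Your third variant might resist calpain, or it might be cut into a product this antibody barely sees. Evidence for such bias is qualitative and comes from one protein, so test yours before ordering.

1. Digest all four purified proteins with 0.01, 0.1, 1 and 10 U/ml calpain, keeping undigested controls.

2. Run every digest for both Coomassie staining and blotting, ideally adding antibodies against each end. This comparison matters most. If the third variant yields stained products that hardly blot, its clean lane is no evidence of resistance.

3. Identify the products by mass spectrometry, comparing peptide coverage with the parent's, because migration can mislead. Confirm sites by deleting about six surrounding residues, since removing two may only partly block cutting.

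4. Using dilutions in both linear ranges, calculate each form's response as r = W/(C/M). Here W is blot intensity, C is stain intensity at the same load, and M is sequence-calculated mass. Dye binding varies, so these factors are approximate.

5. Spike diluted digests into already denatured cardiomyocyte lysate. Check that the factors hold and find each product's detection limit. A strong 70 kDa band cannot serve as the control for another fragment.

6. Convert each cellular band intensity I to 100 × (I/r)/Σ(I/r), its percentage among the tracked forms. Verify that this recovers the stained composition of a separate digest. If the factors agree within error, raw fractions suffice. For barely visible products, change antibody or use targeted mass spectrometry of gel slices.

7. Titrate calpain separately in native lysate, allowing for roughly tenfold more enzyme, and repeat the calcium treatment, since purified digests cannot establish what cells do.

Choose the variant that stays most intact in cells, provided that you could have detected meaningful amounts of its products.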